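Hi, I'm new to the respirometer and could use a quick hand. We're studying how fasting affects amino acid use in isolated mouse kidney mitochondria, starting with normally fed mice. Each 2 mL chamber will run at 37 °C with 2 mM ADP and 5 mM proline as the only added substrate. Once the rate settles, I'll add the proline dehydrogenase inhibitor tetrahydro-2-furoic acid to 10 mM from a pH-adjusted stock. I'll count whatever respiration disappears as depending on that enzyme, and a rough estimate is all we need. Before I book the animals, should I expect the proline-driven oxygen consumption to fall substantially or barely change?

We should first ask whether there will be much respiration to inhibit. Kidney, like liver, is rich in proline dehydrogenase, including in fed animals. The enzyme passes electrons to ubiquinone, so proline can support oxygen consumption without added malate. Its product goes on to glutamate, yielding NADH, and some glutamate may be oxidized further. All of that flux depends on the first step, so it fairly belongs in what we are counting.

Then we need to compare inhibitor with substrate, because tetrahydro-2-furoic acid is competitive. Taking illustrative values of 3 mM for the proline Km and 1 mM for the Ki, we go from about 60% of maximal velocity to about 13%, a fall of roughly four fifths. If the stock is racemic and only half is effective, we still lose about two thirds. Those constants and the matrix concentrations are uncertain, but 5 mM proline is unlikely to outcompete 10 mM inhibitor.

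Could something mask the drop? With 2 mM ADP, the respiratory chain should have far more capacity than proline can use, so slowing the enzyme should slow oxygen uptake. Endogenous substrates are a small pool that dwindles as the rate settles. Glutamate made during a few minutes would reach only tens of micromolar in 2 mL, too little to sustain much respiration. The chamber holds roughly 400 nmol of oxygen, ample for a short run at ordinary loading, and the neutralized stock removes acidification as an explanation. Incomplete inhibition will make our estimate somewhat low, which is acceptable for a rough figure.

We should expect proline-driven oxygen consumption to fall substantially, probably by more than half, with some respiration remaining. We can be confident of a clear drop, though less sure of its exact size. Book the animals and run it as planned.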